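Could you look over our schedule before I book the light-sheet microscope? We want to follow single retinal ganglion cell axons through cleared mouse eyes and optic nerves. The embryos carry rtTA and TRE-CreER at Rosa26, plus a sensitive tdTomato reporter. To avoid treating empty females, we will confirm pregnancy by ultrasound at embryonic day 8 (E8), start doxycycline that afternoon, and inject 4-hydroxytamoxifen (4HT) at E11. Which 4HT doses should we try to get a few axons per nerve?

Your ultrasound delays doxycycline until E8, which is too late. Left idle beyond about E5, this Tet promoter largely loses inducibility, probably through epigenetic silencing. Extra 4HT cannot activate CreER that was never made, so every dose could give empty nerves.

Treat all plugged females from E3, accepting that some will not be pregnant. Try 1 mg/mL in drinking water through E12 as a pilot concentration. Keep the E11 injection and titrate 4HT with doxycycline fixed. Include doxycycline-only litters to check background, and avoid starting at conception, which permits some recombination without 4HT.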